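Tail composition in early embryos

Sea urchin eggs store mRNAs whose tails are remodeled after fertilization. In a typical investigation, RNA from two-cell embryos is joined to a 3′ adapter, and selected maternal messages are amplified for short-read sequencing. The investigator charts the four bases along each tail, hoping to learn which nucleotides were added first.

Reads from one library share its biases, however numerous they are. In ligation-PCR data, uridine may rival adenosine at the first tail position yet be scarce by other methods. Neither reprocessing nor cloning the same products excludes a preparation bias. Therefore, sequence stage-matched RNA independently, for example by ribodepleted RNA-seq. For each transcript and method, divide uridines at each position by the tails reaching it, and interpret only frequencies and locations that agree. The discrepancy has been examined too narrowly to provide a correction factor, so each system requires its own check.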